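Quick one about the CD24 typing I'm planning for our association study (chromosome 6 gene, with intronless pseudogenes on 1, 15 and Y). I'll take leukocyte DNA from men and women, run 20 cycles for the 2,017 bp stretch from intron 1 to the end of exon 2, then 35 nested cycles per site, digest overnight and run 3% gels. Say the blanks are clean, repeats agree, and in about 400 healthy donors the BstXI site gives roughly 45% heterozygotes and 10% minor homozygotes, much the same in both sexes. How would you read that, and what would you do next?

I'd read those as real chromosome 6 genotypes and start typing the patients. The minor allele frequency is about 0.325, which predicts 44% heterozygotes and 11% minor homozygotes under Hardy-Weinberg, almost exactly what you see.

Your intron 1 primer excludes the intronless pseudogenes. Could a Y copy that retained the intron slip through? If it amplified appreciably, it would add the same allele to essentially every man, erasing one homozygote class and inflating male heterozygotes. Matching distributions in the two sexes show that isn't affecting your calls.

Keep the protocol, include known genotypes as digestion controls in each batch, and compare patients with donors at each site.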